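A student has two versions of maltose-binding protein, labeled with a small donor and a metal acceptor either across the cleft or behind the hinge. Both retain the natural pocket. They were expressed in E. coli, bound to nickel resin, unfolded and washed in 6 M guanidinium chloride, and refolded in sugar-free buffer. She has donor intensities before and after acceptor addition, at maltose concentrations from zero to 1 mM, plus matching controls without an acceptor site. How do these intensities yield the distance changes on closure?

Begin with what the sample contains. If a fraction f of the molecules is closed, the measured efficiency is

E = (1 − f)E_open + fE_closed.

When added maltose is the only ligand, f is approximately [L]/(Kd + [L]). That premise can fail for native-pocket protein purified folded from mammalian cells, where a host ligand apparently stays bound and holds f near one. Weakening the pocket with W340A is the remedy there. This student's bacterial protein, however, was washed while unfolded, when it had no pocket to retain anything. The ordinary treatment applies.

First, fix the endpoints. At zero maltose, f is essentially zero. With Kd near 2 µM, 1 mM gives f = 1000/1002, or 99.8%. The two ends of her titration therefore supply the open and closed states.

Second, isolate the transfer. Adding acceptor multiplies donor intensity by (1 − E) and by a background factor from nonspecific quenching. The control experiences only that factor. If R is intensity after acceptor divided by intensity before, it follows that

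E = 1 − R_sample/R_control.

Third, read the curves as for any titration. Efficiency should rise across the cleft and fall behind the hinge, reaching plateaus of roughly the predicted size. This also confirms that the refolded protein works.

Fourth, rearrange E = 1/[1 + (r/R₀)⁶] to obtain

r = R₀(1/E − 1)^(1/6).

Fifth, allow for a spread of distances, which flattens this relation and shrinks apparent movements. Write

E = ∫ P(r)/[1 + (r/R₀)⁶] dr,

and solve numerically for the mean of a normalized Gaussian P. A full width at half maximum of 8 Å is an assumption suited to short linkers, so repeat the calculation over 6–9 Å.

Finally, subtract the zero-maltose mean from the 1 mM mean for each pair. These are her distance changes, obtained with the protein she already has.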